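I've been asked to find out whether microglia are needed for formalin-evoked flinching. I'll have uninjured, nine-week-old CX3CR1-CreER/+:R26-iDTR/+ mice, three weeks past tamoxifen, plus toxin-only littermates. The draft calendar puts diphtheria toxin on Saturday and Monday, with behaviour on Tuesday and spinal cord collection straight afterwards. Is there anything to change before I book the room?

I should shift testing to Thursday, day 3. Toxin can remove dorsal root ganglion macrophages despite the wait, so Tuesday risks measuring two losses. In this line, their numbers are near normal by day 3 while spinal microglia remain largely absent. Whether that changes flinching isn't established.

I'll pilot days 2 and 3 against controls, staining dorsal horn and lumbar ganglia for Iba1 and paw skin for F4/80, then stain the tested mice too. A reduction confined to phase two wouldn't prove specificity. I'll book Thursday and keep it if only microglia are low then.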